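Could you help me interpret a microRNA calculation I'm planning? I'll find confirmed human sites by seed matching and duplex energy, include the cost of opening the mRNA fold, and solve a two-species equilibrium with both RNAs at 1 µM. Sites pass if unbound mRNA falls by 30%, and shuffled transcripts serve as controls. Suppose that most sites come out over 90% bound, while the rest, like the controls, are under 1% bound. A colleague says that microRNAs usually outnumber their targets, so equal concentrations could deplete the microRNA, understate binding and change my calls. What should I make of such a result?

Your colleague is right that equal concentrations allow depletion, since every bound target removes one microRNA from solution. Whether that changes a call depends on how close the site lies to your threshold.

With both RNAs at 1 µM and a bound fraction f, the effective dissociation constant, including the cost of opening the fold, is Kd = (1 − f)²/f in µM. Your 30% cutoff therefore corresponds to a Kd of about 1.6 µM. Sites over 90% bound have a Kd below about 11 nM, while those under 1% bound have a Kd above about 100 µM.

Now remove depletion entirely by holding free microRNA at 1 µM, as though the target were scarce. The bound fraction becomes 1/(1 + Kd), and the cutoff moves to about 2.3 µM. That shift is worth only about 0.2 kcal/mol, and it affects only sites that were roughly 24–30% bound in your original calculation. You have none there.

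The strong sites would rise from over 90% to about 99% or more, so their occupancy is somewhat understated, but they already pass. The weak sites consume less than 1% of the microRNA, so depletion cannot be why they fail. Even raising the microRNA tenfold to 10 µM would leave them below roughly 10% bound. You would need around 40 µM before the best of them could reach the cutoff.

Your calls therefore stand. The model recovers most confirmed sites and clearly separates them from shuffled controls. The remaining confirmed sites are false negatives of the model, with predicted binding too weak for a modest microRNA excess to rescue. Report the fraction recovered as your sensitivity at the stated concentrations, and keep the calculation as planned.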